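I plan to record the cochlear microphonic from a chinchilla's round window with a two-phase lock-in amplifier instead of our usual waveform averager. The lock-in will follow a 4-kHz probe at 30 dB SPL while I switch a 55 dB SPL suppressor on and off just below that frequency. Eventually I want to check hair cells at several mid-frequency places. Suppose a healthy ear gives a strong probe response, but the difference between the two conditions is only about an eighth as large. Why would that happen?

That is the expected size in a healthy chinchilla. With a 4-kHz probe, a nearby suppressor leaves a difference, called the residual, about 18 dB below the probe-alone response. A lock-in measures the same probe-frequency voltage as an averager, so it sees the same thing.

The reason is only partly understood. The electrode sums currents as vectors, and subtraction reveals only what the suppressor changed, so a small residual need not mean weak hair cells. Probably the currents at the probe's peak differ in phase and cancel, while more basal currents add. The peak's greater distance from the electrode could also contribute.

A suppressor at 2.1 times the probe frequency leaves a residual only about 8 dB down with your probe, a gain of about 10 dB. However, the residual reflects the suppressor's place, so that pair tests the 8.4-kHz region. Plan your measurements from the suppressor.

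1. Set the suppressor to the frequency you want to test, and divide by 2.1 for the probe. Testing 6.3 kHz takes a 3-kHz probe.
2. Keep your levels, use separate speakers, and leave the lock-in referenced to the probe.
3. Read X and Y with the suppressor off and on. Form R = (Xoff − Xon) + i(Yoff − Yon), since subtracting magnitudes would discard phase.
4. Repeat both conditions. Take |R1 + R2|/2 as signal and |R1 − R2|/2 as noise, and require a baseline more than 6 dB above noise.
5. If it falls short, improve the electrode or average longer before raising the suppressor level, which may blur localization.
6. Sweep both tones at the fixed ratio and plot changes against suppressor frequency. A probe-frequency axis misplaces damage by about an octave.

A suppressor 43 Hz below the probe suits questions about the probe's own peak. For your survey, use the 2.1 ratio with the suppressor on each target.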